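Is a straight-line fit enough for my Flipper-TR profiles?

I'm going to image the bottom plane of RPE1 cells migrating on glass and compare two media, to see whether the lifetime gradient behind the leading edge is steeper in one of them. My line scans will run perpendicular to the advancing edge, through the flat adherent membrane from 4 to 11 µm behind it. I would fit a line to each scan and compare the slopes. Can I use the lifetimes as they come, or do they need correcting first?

Use them as they come. The correction you may be thinking of concerns the outermost 1–2 µm, where cells on glass show a rim of elevated lifetime. RPE1 cells have it even at retracting edges, so it causes trouble when people read a peak at the outline as protrusive tension or let those pixels steepen a fit.

Your scans begin 4 µm in, on membrane lying against the glass. That is well inside the rim, whatever produces it, so there is nothing to subtract or trim. You are also looking in a sensible place, because protruding RPE1 edges show a roughly linear decline extending about 10 µm inward.

Space your frames 10 min apart to avoid phototoxic actin arrest, and pick edges advancing faster than 0.2 µm/min. Use the same focus criterion, binning and decay model for both media. Fit lifetime against distance over your 4–11 µm window, average the scans to get one slope per cell, and repeat on independent days. Then compare the raw slopes in ns/µm, just as you proposed.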